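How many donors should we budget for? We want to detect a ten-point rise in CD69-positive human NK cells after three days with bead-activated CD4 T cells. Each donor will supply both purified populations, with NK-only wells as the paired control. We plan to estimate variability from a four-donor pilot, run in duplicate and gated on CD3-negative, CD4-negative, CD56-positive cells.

Tissue mismatch would be the obvious source of noise, but your cells are autologous, so we can dismiss it. Before calculating anything, though, consider that your denominator rests on a marker rule borrowed from another setting. Markers that separate cells cleanly in one state can overlap in another. Early in chick development, a standard stain for retinal ganglion cells also catches other young neurons, which are then assigned to the wrong class.

In your experiment, misassignment would move NK cells into the T cell class in mixed wells only. These are probably the cells activated by contact, so the rise would probably shrink. Any variation in the loss between donors would also distort your variance estimate. More donors cannot remove that bias.

NK cells really can acquire CD3 from activated T cells, in anywhere from about 6% to 40% of cells, and can also stain dimly for CD4. Build the pilot around a tracking dye. After a purity check, label the NK cells with 5 µM CFSE for 10–15 minutes at room temperature, quench, wash, and only then distribute them. Use live, CFSE-positive singlets as the denominator throughout, and record for each donor the fraction that your old gate would exclude. Calculate donor numbers from the paired differences obtained with the dye gate.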